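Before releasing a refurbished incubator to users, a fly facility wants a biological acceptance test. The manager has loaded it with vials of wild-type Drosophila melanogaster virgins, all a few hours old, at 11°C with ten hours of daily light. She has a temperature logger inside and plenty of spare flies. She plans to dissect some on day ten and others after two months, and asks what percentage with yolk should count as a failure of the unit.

Both proposed dates fall when yolk is common in a working incubator. The right test follows from how a female comes to be counted.

She emerges without yolk. Deposition probably starts before arrest takes hold, and that yolk is probably then resorbed, although dissection cannot follow one fly to prove it. Later, arrest weakens while she is still cold. The positive fraction is therefore p(t) = E(t) + R(t), where E is the share carrying only early yolk and R is the share that has resumed deposition.

E climbs to roughly half within two weeks and then falls. R grows to about half by six to nine weeks. Their sum dips in between, near three weeks. A low pass limit on either proposed date could thus condemn sound equipment. The test must find the dip:

1. Load the same strain into a trusted incubator as well, and sample both at 0, 1, 2, 3, 4, 6 and 9 weeks after transfer.
2. Dissect at least four independent groups of about ten each time. Count any female with a chamber at stage 8 or above, noting her highest stage and any degeneration.
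3. Compute p and its standard error, sqrt(p(1−p)/n). For n = 40, allow about 15 points either way near 50% at 95% confidence, plus variation among vials.
4. Verify scoring with fresh females, which should be negative, and females given a week at 25°C, which should be positive.
5. Warm an extra group after three weeks. Some mature eggs within a week confirm reversibility.
6. Compare the timing and depth of the two minima, and consult the logger for temperature faults.

No universal pass percentage follows, because some backgrounds retain considerable yolk throughout. The expected timing has a narrow evidence base, so the trusted unit should supply the facility's standard.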